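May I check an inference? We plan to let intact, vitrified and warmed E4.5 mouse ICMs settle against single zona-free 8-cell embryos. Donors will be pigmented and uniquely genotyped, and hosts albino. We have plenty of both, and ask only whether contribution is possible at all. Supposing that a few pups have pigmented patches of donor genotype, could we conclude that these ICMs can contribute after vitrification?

Unguided contact with a two-faced graft can spoil enclosure, probably because one epithelium cannot extend over another. With late ICMs, primitive endoderm needs to meet the blastomeres. When it faces out, it remains where trophectoderm should be, and the embryo may implant but is lost before term. Some of your pairs may well go that way, which would distort any estimate of efficiency.

However, you are asking only whether contribution can happen. A badly oriented pair can remove a pup from the count, but it cannot put donor cells into one. Pair them as planned and confirm the genotypes. Those pups would establish your conclusion, whichever way the other ICMs had faced.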